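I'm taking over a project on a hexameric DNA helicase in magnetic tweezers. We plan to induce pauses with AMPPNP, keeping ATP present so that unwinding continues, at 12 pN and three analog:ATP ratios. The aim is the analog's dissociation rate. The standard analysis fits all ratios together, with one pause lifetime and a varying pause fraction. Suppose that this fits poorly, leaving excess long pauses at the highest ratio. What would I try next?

The shared lifetime assumes that one departure of a blocker ends one pause. But if the enzyme stays put and its emptied site refills from a mixture, it can be blocked again before it moves. Several successive occupancies then look like a single wait, and more of them join up as the blocker's share grows.

Here AMPPNP could be rebinding ahead of ATP. Adding a third exponential might tidy the residuals, but I would risk inventing a deep-pause state and underestimating the dissociation rate.

Ribosome-bound EF-G gives me grounds for suspicion. Raising GDPNP:GTP makes its stalls severalfold longer as well as more frequent, probably because it exits by exchanging analog for GTP in place. A ring with six sites could lengthen its pauses for other reasons, so I can't assume that mechanism.

I'll first make sure that all three mixtures have the same total nucleotide, and add an ATP-only control. Then I'll refit each by maximum likelihood, with its own slow lifetime and fraction. A rising fraction alone would fit an intrinsic lifetime. If the lifetime rises too, I'll report it against ratio and won't call its inverse a dissociation rate.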